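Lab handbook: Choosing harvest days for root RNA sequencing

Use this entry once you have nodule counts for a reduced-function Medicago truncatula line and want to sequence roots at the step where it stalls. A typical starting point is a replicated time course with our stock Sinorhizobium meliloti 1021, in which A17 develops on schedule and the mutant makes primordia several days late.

1. Before booking sequencing, inoculate both genotypes with 1021 and, separately, S. medicae WSM419 at equal density. The less effective 1021 can exaggerate a weak allele's early delay while A17 looks normal.
2. Count primordia, white nodules and pink nodules around days 4, 10 and 18, because a better partner may uncover later defects.
3. Test whether the gap between mutant and A17 changes between strains. Repeating 1021 alone cannot show this.
4. Center harvests on defects shared by both strains. Otherwise, you may sequence a delay peculiar to one pairing.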